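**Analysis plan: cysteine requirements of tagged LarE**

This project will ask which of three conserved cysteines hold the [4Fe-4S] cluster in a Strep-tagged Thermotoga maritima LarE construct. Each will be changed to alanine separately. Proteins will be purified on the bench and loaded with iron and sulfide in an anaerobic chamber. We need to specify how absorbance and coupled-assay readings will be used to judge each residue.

We will compare spectra with wild type both before and after reconstitution, starting with A410/A280 at 100 μM immediately after purification, with air exposure matched. Losing one LarE ligand roughly halves this ratio, yet reconstitution leaves near-normal absorbance and about two-thirds of the assay signal. Final readings alone will therefore exclude no residue.

Reconstituted variants will be assayed anoxically against a blank and wild-type dilutions, since the response is nonlinear. If activity persists, we will make the pairwise doubles and the triple and look for progressive loss. The triple, checked for folding and reconstituted alongside, will be our candidate negative control.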